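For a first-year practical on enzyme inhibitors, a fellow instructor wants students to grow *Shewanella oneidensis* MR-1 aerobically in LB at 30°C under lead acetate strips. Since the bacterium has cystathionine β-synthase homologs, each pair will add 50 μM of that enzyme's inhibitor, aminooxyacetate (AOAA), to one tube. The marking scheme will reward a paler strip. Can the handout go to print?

That scheme would penalize correct work, because AOAA increases H₂S under these conditions. The homologs are annotated as cysteine synthases, which normally consume sulfide, and the drug probably blocks that consumption by CysK. Have students read the strips before saturation and correct for cell density. Supply a *cysK* deletion and its complement beside the wild type, so they see H₂S rise with the gene's loss and fall back with its return. Rewrite the key to reward a darker treated strip and the conclusion that an inhibitor alone cannot identify the source.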